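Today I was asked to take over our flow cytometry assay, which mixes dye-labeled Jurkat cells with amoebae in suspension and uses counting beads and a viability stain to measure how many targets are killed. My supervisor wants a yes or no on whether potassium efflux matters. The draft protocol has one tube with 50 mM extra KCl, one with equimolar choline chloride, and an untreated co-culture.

Above all, I must turn each salt tube into a dilution series, controls included: 50, 25, 12.5, 6.25, 3.1 and 1.6 mM. Choline or sodium at the highest dose can suppress much of the killing by amoebae. With survivors plentiful in both tubes, I could tell my supervisor "no" and miss a real preference for potassium.

I'll add an NaCl series, since the stronger control varies with cell type, and a potassium sulfate series at half molarity to supply equal potassium without chloride. How much the controls protect Jurkats is something I'll have to measure, as the supporting evidence is narrow.

Each dose needs a targets-only partner for background subtraction and for excluding toxic doses. I'll mix in amoebae straight after the salt, stop at about an hour, and normalize to the untreated co-culture.

From the fitted curves I want midpoints (IC50s), plateaus and confidence intervals. If each control's IC50 divided by KCl's clearly exceeds one, and sulfate matches KCl per potassium ion, I'll report selective protection. A firm "yes" must wait for host channel knockdown and evidence that potassium falls before the cells die.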